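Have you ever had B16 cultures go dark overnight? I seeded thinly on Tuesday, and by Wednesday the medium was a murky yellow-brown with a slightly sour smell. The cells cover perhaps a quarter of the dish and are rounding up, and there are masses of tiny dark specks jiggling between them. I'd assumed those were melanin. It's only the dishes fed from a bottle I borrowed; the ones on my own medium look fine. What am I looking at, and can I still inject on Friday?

That's almost certainly bacterial contamination from the borrowed bottle. B16 melanin can darken medium, but it doesn't make sparse cultures cloudy, acidic and sour overnight.

Bleach and discard those dishes without trying an antibiotic rescue. Stop using the bottle, tell its owner, clean the hood and incubator, and replace any reagents you shared between dishes. For confirmation, incubate a little of that medium without cells overnight and look for clouding.

Friday is fine using only the dishes on your own medium, provided they stay clear, show no bacteria at 400x, and give enough healthy cells at over 90% viability. Incubate some of their spent medium in antibiotic-free broth today as an extra check. If anything looks doubtful or you're short of cells, thaw a fresh vial and inject next week.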